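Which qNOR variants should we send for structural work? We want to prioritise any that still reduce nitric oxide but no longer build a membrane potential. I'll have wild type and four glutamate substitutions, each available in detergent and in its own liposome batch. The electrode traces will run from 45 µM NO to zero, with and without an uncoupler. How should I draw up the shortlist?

Most people would divide the initial uncoupled slope by the initial coupled slope and pick variants scoring near 1. That could shortlist perfectly electrogenic proteins. In one qNOR, inhibition above about 20 µM NO shows clearly in liposomes only when they are uncoupled, which depresses the early ratio.

Use your whole traces instead. Find where each protein's rate peaks, and calculate its ratio with both slopes at that same low concentration. Around 5 µM works for that qNOR, but check yours.

Before collecting them, test the working dose of your uncoupler against untreated and solvent controls on every solubilised protein, and choose one without effect. Sparse evidence has valinomycin, but not CCCP, slowing that qNOR in detergent. They stimulate its liposomes similarly, so don't assume masking or apply a correction.

Separate batches can also differ in leakiness. Co-reconstitute an aa3-type oxidase, and divide each NO ratio by the batch's oxygen ratio for comparison. Exclude donor-made gradients with a second donor and with non-electrogenic cNOR liposomes at similar turnover on a shared donor.

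Provided wild type is reproducibly stimulated, send the active variants whose own low-NO ratios remain near 1 in tight vesicles.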